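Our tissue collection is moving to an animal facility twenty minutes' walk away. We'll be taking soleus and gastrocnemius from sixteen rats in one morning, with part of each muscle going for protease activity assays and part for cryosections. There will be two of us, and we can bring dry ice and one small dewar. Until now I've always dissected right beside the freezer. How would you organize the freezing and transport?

I'd freeze everything at the facility and carry it back on dry ice, where twenty minutes is no problem. Fill the dewar with liquid nitrogen and reserve it for chilling isopentane, since freezing muscle directly in nitrogen leaves ice holes in sections.

Stagger the rats about 15 minutes apart, euthanizing each only when you're ready. One person dissects while the other freezes and records times. Sample the same gastrocnemius region every time, because its fiber types vary.

For sections, mount a mid-belly piece on cork with minimal OCT or tragacanth, fibers upright. Chill isopentane in a metal cup until white solid forms on the bottom, immerse for 15 to 20 seconds, then let the solvent evaporate on dry ice before moving the block to a prechilled tube. For assays, freeze small pieces in foil pressed between dry ice slabs, without OCT or protease inhibitors.

Bring 5 to 10 kg of dry ice in a vented cooler, 64 prelabeled containers plus spares, and forceps you can keep cold, since fingers thaw a soleus in seconds. Bury the samples for the walk and transfer them straight to -80 °C.

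Beforehand, confirm the room has suitable ventilation for isopentane and nitrogen, and rehearse to see whether the dewar lasts four hours. If it won't, arrange a refill or use a dry ice and isopentane slurry for all sixteen, accepting somewhat more artifact.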